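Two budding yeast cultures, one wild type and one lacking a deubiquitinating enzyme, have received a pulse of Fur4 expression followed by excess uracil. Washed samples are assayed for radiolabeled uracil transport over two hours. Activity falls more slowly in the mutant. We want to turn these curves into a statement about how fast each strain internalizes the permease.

Uptake tracks the surface pool S. With synthesis shut off, an endosomal pool E, an internalization constant k and a return constant r, a simple balance is

dS/dt = −kS + rE.

A slow decline can come from small k or large rE, so these curves cannot isolate k.

Cycloheximide triggers Fur4 endocytosis while preventing detectable recycling. Setting r near zero gives

ln(S/S₀) = −kt.

Therefore, treat both strains with 0.1 mg/ml cycloheximide and compare slopes of log uptake against time. A smaller mutant k indicates impaired internalization. Equal values point to recycling as the cause of the uracil delay, although the triggers differ and a slight internalization defect remains possible.

It also follows that recycling cannot be measured with the drug present. To observe it, repress GAL-driven Fur4 with glucose for 20 minutes, starve of carbon until S is near zero, and restore glucose alone. The initial rise then reflects rE. Refeed a drug-treated half alongside to test the assumption that r vanishes. Include vps37Δ, since the block is established only in that background.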